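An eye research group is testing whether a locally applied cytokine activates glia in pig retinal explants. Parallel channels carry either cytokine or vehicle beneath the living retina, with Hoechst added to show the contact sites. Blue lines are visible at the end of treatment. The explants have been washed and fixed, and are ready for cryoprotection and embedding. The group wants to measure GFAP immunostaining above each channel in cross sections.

**1. What is the usual approach, and where does it fail?**

Most people would rehydrate the sections, stain for GFAP and photograph both colors together. However, Hoechst that stayed in place through fixation and cutting can spread to every nucleus on wetting. The contact sites then broaden or vanish. The likely explanation is that leftover dye reaches cells made permeable by processing. Skipping DAPI does not prevent this, and neither does imaging in PBS before staining.

**2. Which sequence of steps preserves the information?**

The group must capture the Hoechst map while the sections are still dry. They should photograph the intact explants, then cryoprotect, freeze and cut serial sections at right angles to the lines. Frozen slides should reach room temperature in a sealed container with desiccant to guard against condensation, and then air-dry in the dark. Each entire section is imaged bare, with no liquid or coverslip, to record the dye and tissue boundary. Staining waits until the bands and the labeled contact surface have been seen.

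Next, they stain the same section for GFAP, or its neighbor if necessary. A nuclear counterstain is harmless at this stage. They overlay the images using edges, tears and holes, never GFAP itself, and copy the channel centers from the dry map. In strips of identical width and depth, they divide GFAP-positive area by tissue area and compare cytokine with vehicle.

**3. How can they tell whether the map is trustworthy?**

The bands should match the channel spacing and the whole-explant photograph, and overlay error should be far below the strip width. If a slide is already wet, an adjacent dry section supplies the map. Gaps between channels are not automatically untreated, so spacing should follow the reach of the response to the top dose in a lone channel. Finally, dye spreading rests on qualitative observation in tumor tissue, so they should view a spare retinal section dry and again after adding buffer.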